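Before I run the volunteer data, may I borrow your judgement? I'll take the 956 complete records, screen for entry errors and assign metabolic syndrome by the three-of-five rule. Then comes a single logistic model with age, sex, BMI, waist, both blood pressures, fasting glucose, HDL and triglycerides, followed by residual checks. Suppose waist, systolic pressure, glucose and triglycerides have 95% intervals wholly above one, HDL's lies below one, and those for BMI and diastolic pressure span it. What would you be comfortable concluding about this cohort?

Each coefficient in that model asks what one measurement adds with the others held fixed. So BMI is being judged among people with the same waist, and diastolic pressure among people with the same systolic pressure.

That makes me wonder whether those pairs overlap too much to separate. At a rough guess, waist and BMI correlate at 0.8 to 0.9 and the pressures at 0.6 to 0.7, which would approximately double the standard errors for the first pair and raise them by a third for the second. But that cost is already included in your intervals, and waist and systolic pressure clear one anyway. The overlap could obscure a modest contribution from their partners, but it doesn't undo the associations you have resolved.

So, with satisfactory residual checks, I'd be comfortable saying that in this cohort larger waist, higher systolic pressure, glucose and triglycerides, and lower HDL are each associated with greater odds of meeting the definition, after adjustment for the other variables. Those are the directions I'd expect, since the five measurements are components of the rule, and the model describes how they contribute to classification among your volunteers. BMI and diastolic pressure show no clear additional association once the rest are known, although either may well be associated on its own. I'd report all the odds ratios with their intervals, per standard deviation or a useful clinical increment.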